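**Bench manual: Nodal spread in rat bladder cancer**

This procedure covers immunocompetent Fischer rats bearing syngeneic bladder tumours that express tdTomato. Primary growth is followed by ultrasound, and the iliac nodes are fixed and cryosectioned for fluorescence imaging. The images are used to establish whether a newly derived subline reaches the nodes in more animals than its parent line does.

1. **Collect at matched primary size**, because a fixed date confounds growth with spread.
2. **Stain CD21/35 and IgD with rat-validated reagents** to locate follicular dendritic cell networks and follicles. These networks can hold tumour-derived tdTomato without metastasis.
3. **Exclude signal following the networks.** They are CD45-negative, so excluding leukocytes leaves them looking like tumour.
4. **Count only intact, nucleated, reporter-filled cells lacking these markers**, since macrophages also carry red specks.
5. **Record the excluded area** to check its importance in rats, because the evidence comes from one mouse model.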